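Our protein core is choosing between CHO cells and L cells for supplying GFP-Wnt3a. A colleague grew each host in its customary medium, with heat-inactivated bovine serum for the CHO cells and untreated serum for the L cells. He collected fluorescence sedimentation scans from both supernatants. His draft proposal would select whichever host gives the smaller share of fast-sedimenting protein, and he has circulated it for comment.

The natural first move is to overlay the profiles and credit any difference to the host. Here, however, the serum treatment changes with the host. Inactivation at 56 °C reduces serum's capacity to form the Wnt3a–afamin complex, so the CHO sample could show less complex and predominantly large assemblies for that reason alone. The comparison should be redone as follows.

1. Give both hosts the same serum lot. For each, set up cultures with unheated serum, previously heated serum, and heated serum plus purified afamin. Compare hosts only within a treatment. This is the most important change.
2. Harvest in low-fluorescence medium, including nonexpressing controls. Centrifuge at 20 °C and 42,000 rpm. Skip concentration and detergent, either of which may redistribute the protein.
3. Obtain c(s) distributions and standardize them with s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Measure viscosity η and density ρ for each medium. The subscript w marks water at 20 °C, and v̄ is partial specific volume.
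4. Treat the 4.2 S signal found in controls as albumin-associated background. Look for afamin-bound Wnt around 7.0 S, probable trimer around 9.6 S, and almost no monomer. Verify that removing afamin diminishes the 7 S signal and adding it reverses the effect of heating.
5. Express each region as a share of total area. Assemblies normally account for around half even with functional afamin. Leave the faster peaks without mass estimates, since their positions depend on dilution and they may include serum components.
6. Compare reporter activity per background-corrected GFP signal, because the assemblies appear to be functional. Check that they come apart during co-culture with cells releasing the Frizzled8 cysteine-rich domain, giving about 6.0 S, or the less effective sFRP2, giving about 5.4 S.

These expectations rest largely on tagged mouse Wnt3a in L cells, so the CHO controls must show whether they carry over. The core should choose its host by activity under matched conditions, and use unheated or supplemented serum whenever customers need the afamin complex.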